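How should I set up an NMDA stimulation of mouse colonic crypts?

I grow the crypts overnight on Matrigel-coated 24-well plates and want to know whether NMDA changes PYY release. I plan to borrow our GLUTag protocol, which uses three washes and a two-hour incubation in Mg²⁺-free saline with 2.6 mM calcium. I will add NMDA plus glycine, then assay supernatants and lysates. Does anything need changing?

Best answer: Put 1.2 mM MgCl₂ in every wash and, by default, in the stimulation. Established crypts can detach rapidly without it, even though GLUTag cells cope. Integrins probably need Mg²⁺ to grip the matrix, and calcium substitutes poorly. Crypts lost during washing cost you signal. Those lost during stimulation shrink the lysate and inflate percentage secretion, which is 100 × supernatant / (supernatant + lysate).

The evidence is one laboratory's unquantified observation, with no known safe threshold, so check your own cultures. Take spare wells through the full handling sequence, incubating at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count attached crypts in the same fields before and afterwards, and measure LDH leakage, basal secretion and the forskolin/IBMX response. Use the lowest concentration that behaves like 1.2 mM.

If no reduction is tolerated, try modest KCl depolarization with KCl-matched controls. GLUTag cells are a poor fallback for PYY. Always recheck attachment and spin your supernatants, and remember that residual Mg²⁺ block means a negative result cannot exclude functional receptors.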